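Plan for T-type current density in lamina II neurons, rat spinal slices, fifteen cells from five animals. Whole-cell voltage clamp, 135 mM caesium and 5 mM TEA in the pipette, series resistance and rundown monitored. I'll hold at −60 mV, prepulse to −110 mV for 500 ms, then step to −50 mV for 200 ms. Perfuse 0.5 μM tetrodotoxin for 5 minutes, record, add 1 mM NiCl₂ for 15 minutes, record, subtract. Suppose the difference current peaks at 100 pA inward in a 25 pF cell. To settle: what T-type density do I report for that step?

The subtraction measures whatever nickel changes at −50 mV, so the question is what else each ingredient does at that voltage. Tetrodotoxin is present in both records and removes the sodium current that the prepulse would otherwise prime. Five minutes is reasonable at ordinary slice perfusion rates. Internal caesium and TEA suppress most potassium current, including much of the A-type current that could overlap the inward peak. Any HCN tail following the prepulse appears in both records and should largely cancel.

Nickel at 1 mM is not selective. It blocks all three T-type isoforms well, but also blocks high-voltage-activated calcium channels. To alter the result materially, those channels would need to supply a few tens of picoamps at the early peak. Most barely open at −50 mV, and the lower-threshold candidates, CaV1.3 and R-type channels, are only at the foot of their activation curves. A small contribution is plausible, but a dominant one is unlikely. The same subtraction at −20 mV would be much harder to interpret. Nickel also screens surface charge and shifts gating, but with competing currents already small, this has little to act on.

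The bath and the waiting time could also matter. Nickel can form poorly soluble salts with phosphate or carbonate, lowering its free concentration. However, 1 mM is several times the half-blocking concentration of even the less sensitive T-type isoforms, so modest losses from a fresh, clear solution would leave most current blocked. Rundown over 15 minutes would be counted as block, but it is being monitored, and T-type currents are comparatively stable during dialysis.

The density is 100 pA divided by 25 pF, so the value to report is 4 pA/pF inward (−4 pA/pF), described as peak nickel-sensitive T-type current at −50 mV after a 500 ms prepulse to −110 mV.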